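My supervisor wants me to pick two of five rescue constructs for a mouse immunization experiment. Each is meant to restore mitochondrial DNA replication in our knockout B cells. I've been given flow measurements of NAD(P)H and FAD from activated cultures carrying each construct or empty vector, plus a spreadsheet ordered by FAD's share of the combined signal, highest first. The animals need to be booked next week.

Choosing the top two rows assumes that higher FAD/(NAD(P)H+FAD) means better respiration. That works when an inhibitor has just been added, but these cells have carried their defect throughout activation. Their NAD(P)H may never have climbed much above resting, which would put failed constructs at the top. A real rescue could lower the ratio.

First I'll see where empty vector falls and inspect the two signals separately. Flipping the list won't settle it, so I need a rerun that includes resting and activated wild-type and knockout cells. I'll allow every sample 45–60 minutes in medium with or without glucose, since glycolytic compensation could move the ranking, and keep the temperature steady.

The deciding measurement is the response to oligomycin. I'll titrate around 10 µM and track median NAD(P)H from baseline until it levels off. A good construct should restore both the gain on activation and the rise after oligomycin. One that stays dim and flat has probably failed.

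Other groups haven't uniformly found this reversal, so I'll measure oxygen consumption in my two picks, empty vector and wild type before we commit animals.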